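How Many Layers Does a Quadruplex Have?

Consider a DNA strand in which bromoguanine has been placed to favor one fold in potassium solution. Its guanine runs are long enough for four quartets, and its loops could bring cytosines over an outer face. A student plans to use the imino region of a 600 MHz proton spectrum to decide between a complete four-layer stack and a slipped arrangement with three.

Most people would count peaks at pH 7. Yet in one brominated fold, a quartet capped by cytosines is invisible there, and four layers pass for three.

Instead, lower the folded sample gradually from pH 7 to 4 at 25 °C, without reannealing. At maximum imino intensity, calculate A/(4a), where A is one conformer's Hoogsteen imino area and a is its area per proton. An unchanged spectrum upholds the neutral count. A new aromatic set suggests refolding and disqualifies the acidic one. If area grows while the fold and its share hold steady, confirm by NOEs that the gain is a quartet's, and adopt the higher count.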